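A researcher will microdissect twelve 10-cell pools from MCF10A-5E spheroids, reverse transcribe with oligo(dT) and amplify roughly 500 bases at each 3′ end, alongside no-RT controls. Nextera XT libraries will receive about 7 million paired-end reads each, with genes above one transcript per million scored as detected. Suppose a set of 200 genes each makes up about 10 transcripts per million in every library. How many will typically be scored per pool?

Let's start by turning abundance into counts. At 10 transcripts per million, 7 million read pairs give us roughly 70 fragments per gene, while the threshold corresponds to roughly seven. Suppose only a third of the reads are usable. We then expect about 23 fragments against a threshold of two or three, since the threshold scales with the mapped total. Sampling noise would almost never bridge that gap. We would need usable depth to fall to a few hundred thousand reads before losing an appreciable number of genes.

With only ten cells, we might next worry about transcripts being lost during dissection, reverse transcription or early amplification. That would matter if 10 per million described their abundance in the cells. Here, though, it describes every finished library, so these genes have already come through those steps and we shouldn't subtract the losses again.

We should also consider the 3′ amplification. Each transcript contributes about 500 bases, so software that divides counts by full transcript length will undervalue long genes. If our 10 per million is already the reported value, that effect is included. If it is the share of amplified molecules, a transcript would need to be about ten times the typical length, very roughly 10 to 20 kilobases, to fall below the threshold. Few genes in an ordinary set are that long.

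So we expect essentially all 200 genes to be scored in a typical pool, with at most an occasional miss across the twelve libraries.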